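Beads coated with DNA chosen to catch lead will, in dilute buffer, also catch cadmium and cobalt. Their backbone and support bind metals indiscriminately. Loading and washing in magnesium chloride improves selectivity, probably by occupying those sites.

Beads that hold vesicles for electrical loading with RNA also take up the RNA directly, making the vesicles seem fuller. Adding carrier RNA first reduces the error. Both methods improve once the support's own stickiness is addressed.

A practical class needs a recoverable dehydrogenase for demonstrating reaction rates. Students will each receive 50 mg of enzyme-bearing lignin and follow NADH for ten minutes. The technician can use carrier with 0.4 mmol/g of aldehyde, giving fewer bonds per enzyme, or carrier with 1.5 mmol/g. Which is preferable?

Counting bonds ignores the surface left between them, where accumulated weak attractions can hold a molecule as effectively as a designed site. Lignin is the sticky support here, and enzyme replaces the metal or RNA. Both carriers may therefore appear fully loaded, although one leaves students little rate to measure.

Choose 1.5 mmol/g. The bead examples concern unwanted retention, whereas here the bound molecule's survival matters, and on lignin the sparse option can preserve far less activity. Bare hydrophobic backbone is probably more damaging than additional linkage. Because the benefit may not extend to every dehydrogenase, assay washed samples of both at 5 mg of protein per gram before the class. Include a borohydride-quenched carrier to reveal binding that needs no aldehyde.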